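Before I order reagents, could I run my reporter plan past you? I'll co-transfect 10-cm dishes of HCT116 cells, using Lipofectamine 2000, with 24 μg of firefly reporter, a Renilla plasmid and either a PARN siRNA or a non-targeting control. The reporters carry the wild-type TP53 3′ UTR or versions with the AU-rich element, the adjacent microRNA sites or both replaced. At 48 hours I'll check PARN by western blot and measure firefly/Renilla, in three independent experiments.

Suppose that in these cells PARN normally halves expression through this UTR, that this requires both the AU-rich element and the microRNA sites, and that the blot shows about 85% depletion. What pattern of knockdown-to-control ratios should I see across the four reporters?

If PARN halves expression, removing it completely should double the wild-type signal. With 15% remaining, a simple model in which decay scales with PARN gives 2/1.15, or roughly 1.7-fold. Because repression needs both elements, replacing either should abolish the response.

The transfection itself deserves a look, since lipid and DNA can stress HCT116 cells and so alter TP53 regulation. However, 24 μg is a standard Lipofectamine 2000 load for a 10-cm dish, and both arms receive it. Stress would have to disable most of the repression to erase the pattern, which is unlikely in cultures that remain healthy.

Abundant reporter RNA could also titrate microRNAs, while siRNA competes for Argonaute. The control siRNA matches that competition, and such reporters ordinarily retain microRNA regulation, so some compression is more likely than loss of the effect. Any general effect of PARN depletion on Renilla would shift all four ratios together and show up in the double mutant.

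The expected knockdown-to-control ratios are therefore about 1.7, approaching 2 at most, for wild type, and about 1 for each of the AU-rich element, microRNA-site and double replacements. The mutants should already be derepressed in control cells, so each reporter should be compared with its own non-targeting control.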